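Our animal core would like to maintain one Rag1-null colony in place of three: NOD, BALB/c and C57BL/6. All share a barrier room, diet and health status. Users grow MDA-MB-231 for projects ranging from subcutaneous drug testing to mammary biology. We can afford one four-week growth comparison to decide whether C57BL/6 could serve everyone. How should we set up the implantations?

Unequal husbandry would be most people's first concern, but your shared room and diet take care of it.

The harder problem is that one test must certify a substitute for several uses. Things that perform equally in one setting need not do so in another, because each setting makes its own demands.

Your users' settings are two anatomical sites. A fat pad test could well pass C57BL/6, leaving the drug testers with a host in which this line grows poorly under the skin. NOD is the better starting choice for flank growth, though the evidence is narrow and you should measure the gap yourselves. Nor can the flank vouch for the breast, where a host stromal gene can have an effect that goes undetected subcutaneously.

Site can decide whether hosts appear different, so make six groups, with each strain randomized between flank and fourth fat pad. Use females of the same age and one preparation of 2.5 million cells per 100 µL of PBS. Leave out Matrigel if they engraft without it, as it might conceal stromal differences. Compare sites at about three weeks, test the strain-by-site interaction, and give users strain ratios with confidence intervals. Recommend C57BL/6 only for a site where those intervals exclude a shortfall that would matter.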